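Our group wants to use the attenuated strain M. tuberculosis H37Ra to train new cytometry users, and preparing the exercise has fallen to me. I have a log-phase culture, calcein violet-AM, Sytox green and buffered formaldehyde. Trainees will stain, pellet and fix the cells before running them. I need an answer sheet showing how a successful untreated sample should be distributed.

My best starting point is virulent H37Rv, which in exponential growth gives around 90–95% calcein-only and 0–5% Sytox-only after fixation. That range has not been established for H37Ra, so I will mark it provisional. Still, I have no reason to lower it in advance. In H37Rv, calcein gets through the envelope readily and both dyes stay put in formaldehyde. An answer sheet saying 65% could teach people to approve bad gates or stale cultures.

I will have trainees take the calcein cutoff from unstained bacteria, then stretch a polygon along the Sytox axis until it holds the full live population of the dual-stained, untreated sample. Otherwise, harmless green background may be scored as injury. They will draw a second polygon around dual-stained, heat-killed bacteria.

Before the session, I need to test the transfer to our strain. I will run a young, well-dispersed culture, check spillover with single stains, and see whether mixtures with 0, 25, 50, 75 and 100% killed cells return those proportions. I will also schedule a fresh subculture, since ageing adds double-positive cells.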